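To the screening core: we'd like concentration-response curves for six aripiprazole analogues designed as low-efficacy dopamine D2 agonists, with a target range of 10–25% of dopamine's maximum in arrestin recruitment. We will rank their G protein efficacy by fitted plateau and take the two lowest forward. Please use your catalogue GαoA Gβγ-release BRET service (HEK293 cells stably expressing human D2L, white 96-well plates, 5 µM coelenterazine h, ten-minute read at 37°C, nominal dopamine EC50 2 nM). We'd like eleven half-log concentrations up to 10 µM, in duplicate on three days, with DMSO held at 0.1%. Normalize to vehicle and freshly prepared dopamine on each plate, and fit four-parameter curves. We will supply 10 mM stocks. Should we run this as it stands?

The decision rests on differences between plateaus, so I need to know what besides efficacy could set them. DMSO can perturb cells, but 0.1% is low and matched. Coelenterazine decays, but the BRET ratio largely cancels that. White plastic can adsorb lipophilic compounds like these, although that mainly shifts potency, and 10 µM should leave ample room if they retain anything like aripiprazole's nanomolar affinity. Slow binding at ten minutes likewise matters least at saturation. Fresh dopamine takes care of oxidation.

That leaves the cells. Stably expressed receptor and efficiently coupled GαoA give a strong signal, but they can also amplify weak activation until the sensor pool becomes limiting, though labs differ on whether weak D2 agonists reach dopamine's maximum in this assay. Dopamine's EC50 here is 2 nM, whereas its affinity in intact cells is typically hundreds of nanomolar or weaker. That suggests a half-maximal response at around 1% occupancy or less, which is a large receptor reserve.

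Would that matter for compounds this weak? If I take an illustrative operational efficacy of 100 for dopamine, analogues with 10% and 25% of that would plateau at 10/11 and 25/26 of the system maximum, or 91% and 96%. Their real G protein efficacies are unknown and need not match the arrestin targets, but a 2.5-fold difference could evidently shrink to about the size of assay noise. Normalizing to dopamine would not undo this, and EC50 cannot rescue the ranking because it also depends on each analogue's affinity. I could get six clean curves and still choose the wrong two.

I am fairly confident that the reserve is large, though less sure how much it would compress these particular compounds. I would not run the service as it stands. I would ask for the same assay with less functional D2L, obtained by titrating a phenoxybenzamine pretreatment and washing it out. Before committing the analogues, I would run dopamine and aripiprazole on a pilot plate and choose a treatment that keeps a robust dopamine window while putting aripiprazole clearly above vehicle but below about half of dopamine's maximum. Then I would run your design under that condition, otherwise unchanged.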